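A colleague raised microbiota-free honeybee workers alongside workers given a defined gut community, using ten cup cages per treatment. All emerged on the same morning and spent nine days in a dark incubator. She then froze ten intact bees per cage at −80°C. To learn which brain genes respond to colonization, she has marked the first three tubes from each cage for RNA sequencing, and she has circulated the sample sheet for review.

Hold off on choosing those tubes. Even in darkness, same-aged workers diverge into nurse-like and forager-like states by day eight. State can involve roughly ten times as many brain genes as microbiota, so chance imbalance could bury or imitate your effect. First cluster every bee's cuticular hydrocarbon profile with those of hive nurses and foragers, confirming that forager-like bees average lower weights and smaller hypopharyngeal glands. Then balance states across treatments and include state in the model. If colonization itself shifts state, select randomly and report both adjusted and unadjusted results.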